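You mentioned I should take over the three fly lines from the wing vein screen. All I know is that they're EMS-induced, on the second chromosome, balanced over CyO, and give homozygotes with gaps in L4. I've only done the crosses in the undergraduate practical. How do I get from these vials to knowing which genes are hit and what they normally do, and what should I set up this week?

Sort the lines into complementation groups, then map with deficiencies and sequence.

1. This week, make backups and collect virgins, clearing vials every eight hours at 25°C. Cross the lines pairwise, with five virgins and three males each.
2. From day ten, score straight-winged offspring. L4 gaps suggest the same gene is hit.
3. Cross to Bloomington alleles of second-chromosome vein genes from FlyBase. If all complement, use the deficiency kit.
4. Sequence homozygotes at 30× alongside the screen's parental stock, looking for unique damaging changes in the mapped interval. If deficiencies fail, use recombination mapping.
5. Confirm with an independent allele or rescue, then explore function through FlyBase, wing RNAi and disc expression. Compare any missense allele with a null before inferring the gene's normal role, since even a recessive, rescuable allele can make a harmful protein.

Ask for that parental stock now, and keep crosses at 25°C, because Curly is harder to score in cooler cultures.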